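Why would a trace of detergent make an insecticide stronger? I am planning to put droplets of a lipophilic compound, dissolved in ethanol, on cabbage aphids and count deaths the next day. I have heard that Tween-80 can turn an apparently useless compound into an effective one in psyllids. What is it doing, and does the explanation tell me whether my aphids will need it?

There are two plausible explanations. Tween-80 may help the dose spread over wax and enter the insect, or it may stop the compound from crystallizing while the droplet dries. The effect itself is firmer than either account: in adult Asian citrus psyllids, 0.01% Tween-80 makes VU041 over ten times more potent as a droplet and over a hundred times more potent as a leaf residue. Without it, even much larger doses can fail.

Neither explanation settles the matter for your aphids, and lipophilicity alone may not tell you which compounds benefit. Fortunately, you would do the same thing whichever is right.

Make 1% Tween-80 in ethanol and dilute it a hundredfold in ethanol. Using one cohort, apply a moderate and a high dose with and without the surfactant, giving each vehicle its own compound-free control. Keep Tween-80 if it improves kill, drop it if both preparations work equally well, and reduce or replace it if it kills controls. Run that small comparison before you accept any negative result from ethanol alone.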